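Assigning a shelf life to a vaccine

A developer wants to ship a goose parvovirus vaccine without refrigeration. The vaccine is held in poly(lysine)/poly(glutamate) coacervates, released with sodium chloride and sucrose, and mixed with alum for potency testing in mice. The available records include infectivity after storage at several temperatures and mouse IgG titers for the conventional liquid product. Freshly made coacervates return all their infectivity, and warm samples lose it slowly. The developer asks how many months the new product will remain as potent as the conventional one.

Infectivity readings arise when particles enter cells and replicate, whereas IgG titers arise when B cells recognize exposed epitopes with help from an adjuvant. The two can diverge. Noninfectious virus can still raise antibodies, and fully infectious virus released from these coacervates should be expected to raise less IgG with alum than free virus does. A shelf life fitted to infectivity could therefore describe a product that falls short on its first day.

Treat the accompanying polypeptides as probable interference. They may hide epitopes or occupy alum, and the salt and sugar may also disturb adsorption. Establish starting potency as follows.

1. Examine released material under a microscope at injection strength. Infectivity can return while droplets persist, so assay antigen in both phases.
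2. Compare antibody binding to released and free virus in solution at equal capsid concentration. Weaker binding suggests masking.
3. Pellet the alum from each formulation and calculate the adsorbed fraction as 1 − (supernatant antigen / total antigen). Use an alum-free blank, since droplets also sediment. Poorer adsorption with polypeptides suggests competition.
4. Most importantly, immunize with unheated material. At matched antigen and alum doses, compare virus in buffer, virus in release solution, virus in release solution with polypeptides, and coacervate-derived virus. Adjacent groups estimate vehicle, polymer, and encapsulation effects. Include polypeptides alone and, if practical, repeat without alum. A persisting gap argues against alum interference alone.
5. Titrate sera against native antigen. Divide the coacervate geometric mean titer by the free-virus value, and require the lower confidence limit to exceed a preset margin.

If the product passes, establish shelf life from antibody responses to aged samples. If it fails, try removing the polypeptides before adding alum, or using shorter chains, and immunize again because these remedies are untested. The evidence is narrow and establishes no mechanism, standard correction factor, or loss of protection.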